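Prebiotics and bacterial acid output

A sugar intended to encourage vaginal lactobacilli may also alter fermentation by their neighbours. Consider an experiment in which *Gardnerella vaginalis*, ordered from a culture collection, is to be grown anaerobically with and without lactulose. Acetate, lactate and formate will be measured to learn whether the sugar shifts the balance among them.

A fall in formate can be seen only in a strain that makes some. The obvious purchase, type strain ATCC 14018, secretes no measurable formate in anaerobic broth, whereas UPII 315-A does secrete it.

Before testing sugars, incubate your stock and UPII 315-A in triplicate in the base medium, anaerobically for 48 h at 37°C. Measure OD600 and all three acids, subtracting sterile medium values. Trust a formate negative only if both grew well and UPII 315-A was positive. Unless your stock also proves a producer, run the lactulose comparison in UPII 315-A.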